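Reading a bacterial gene's sequence is supposed to tell us whether its enzyme works. Where the gene contains a repeat of variable length, any length that keeps the code in register is usually scored as active. Yet one extra amino acid can leave the enzyme with no detectable activity, for reasons still unknown.

Immunology has a counterpart. A quick chemical signal inside B cells is taken to show that they respond to the messenger IL-13. Some people, however, make a clipped receptor that sends the signal and hinders what should follow. Both tests confirm an entry requirement and are mistaken for proof of performance.

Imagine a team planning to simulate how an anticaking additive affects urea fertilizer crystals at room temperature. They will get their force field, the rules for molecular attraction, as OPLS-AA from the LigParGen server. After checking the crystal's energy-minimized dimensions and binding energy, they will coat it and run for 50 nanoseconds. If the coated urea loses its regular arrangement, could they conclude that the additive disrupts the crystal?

Good dimensions and binding energy are this team's in-register gene and early signal. The performance they need is a crystal that stays orderly while its molecules jostle. By assuming that, they would overrate the model and blame the additive for disorder that arises without it.

For urea, the server's parameters do fail unaided. LigParGen calculates electrical charges for each molecule, while standard OPLS-AA looks them up in tables, making these effectively two force fields. The server's stronger charges are probably why its urea slumps into a dense, glasslike solid within ten nanoseconds. Both preliminary checks can still look fine.

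The team should adopt the tabulated parameters and first simulate pure urea, about five unit cells each way, for at least ten nanoseconds at room temperature and pressure, letting each dimension adjust. Once the packing holds, they can compare coated and bare crystals.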